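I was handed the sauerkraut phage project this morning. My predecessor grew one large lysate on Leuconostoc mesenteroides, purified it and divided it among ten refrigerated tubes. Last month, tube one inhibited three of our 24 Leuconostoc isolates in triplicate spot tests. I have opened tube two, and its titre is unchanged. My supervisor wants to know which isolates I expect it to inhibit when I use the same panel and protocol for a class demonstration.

Can I trust such a narrow result as a forecast? I couldn't if the phage had since been grown on another strain, because a new producer can shift the range severalfold even with an identical genome. But these tubes hold the same lysate. Nothing has been regrown, and the titre has held.

I'll predict the same three isolates, allowing for ordinary variation in faint zones. There is no reason to make extra stocks for this job. I'll run the usual triplicate spots with a buffer control.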